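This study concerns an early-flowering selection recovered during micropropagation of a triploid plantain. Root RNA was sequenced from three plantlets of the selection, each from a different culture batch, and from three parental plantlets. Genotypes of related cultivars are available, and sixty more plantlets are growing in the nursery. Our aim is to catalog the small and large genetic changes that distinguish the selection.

Large events will be called in each plantlet separately. Micropropagated plants can carry different deletions or mixtures of lineages, so pooling or demanding agreement could erase even the selection's commonest deletion.

The baseline will comprise sites heterozygous in all three parental samples, with depth above 10 and more than five reads per allele. For each derived plantlet, we will plot allele fractions along chromosomes and flag complete or partial losses spanning neighboring genes. Surviving heterozygous sites moving toward 1/2 will support a one-copy deletion. Regions seen in only one plantlet will be kept, because they may still be common in the nursery.

We will then sequence two sites per region in genomic DNA from all sixty plantlets and parental controls, comparing roots, rhizomes and leaves in a subset. This will check for allele-specific expression, measure prevalence and reveal chimerism. Digital PCR will test copy number.

Point markers will form a separate list, requiring presence in all three replicates, absence from the parent and related cultivars, and validation in independent plants. Neither list will establish what causes early flowering.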